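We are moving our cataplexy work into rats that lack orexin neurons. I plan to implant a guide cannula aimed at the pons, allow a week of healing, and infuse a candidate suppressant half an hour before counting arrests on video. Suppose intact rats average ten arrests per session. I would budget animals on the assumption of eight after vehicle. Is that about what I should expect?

Assuming eight could leave you with a study too small to detect anything. In narcoleptic mice, pontine cannulation plus vehicle shortly before recording can almost eliminate arrests, although they remain frequent after intraperitoneal saline. Nobody knows why, and in rats it is a risk to check.

Record four to six reliably affected rats before surgery, after recovery without infusion, and after vehicle, ideally twice each. Calculate numbers from the vehicle rate, and test drug against vehicle within animals. If that rate stays near zero, study suppression by another route.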